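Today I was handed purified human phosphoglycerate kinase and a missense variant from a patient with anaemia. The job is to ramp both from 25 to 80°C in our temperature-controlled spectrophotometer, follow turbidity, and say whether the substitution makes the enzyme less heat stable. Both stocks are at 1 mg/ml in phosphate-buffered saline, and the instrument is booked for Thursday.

Above all, I must run both proteins with a crowder as well as without one. This enzyme works amid hundreds of grams of macromolecules per litre, which favours self-association. Overlapping traces in saline could therefore be a false negative, whichever detector I use.

I'll mix one volume of each stock with three of either saline or 40% (w/v) Ficoll 70 in saline. That gives four combinations, with 30% Ficoll or none. Each gets three runs at the same ramp rate, blanked against its own medium.

From the turbidity midpoints, I'll calculate variant minus wild type in each medium, then subtract the saline gap from the Ficoll gap, with confidence intervals. Ficoll may move both curves, so only a negative difference between the gaps shows a selective disadvantage.

Evidence for such hidden defects is thin, and I shouldn't expect any particular shift. If one appears, I'll vary the Ficoll concentration and try dextran and sucrose before crediting crowding. My report will describe irreversible aggregation, since these ramps don't measure equilibrium stability.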